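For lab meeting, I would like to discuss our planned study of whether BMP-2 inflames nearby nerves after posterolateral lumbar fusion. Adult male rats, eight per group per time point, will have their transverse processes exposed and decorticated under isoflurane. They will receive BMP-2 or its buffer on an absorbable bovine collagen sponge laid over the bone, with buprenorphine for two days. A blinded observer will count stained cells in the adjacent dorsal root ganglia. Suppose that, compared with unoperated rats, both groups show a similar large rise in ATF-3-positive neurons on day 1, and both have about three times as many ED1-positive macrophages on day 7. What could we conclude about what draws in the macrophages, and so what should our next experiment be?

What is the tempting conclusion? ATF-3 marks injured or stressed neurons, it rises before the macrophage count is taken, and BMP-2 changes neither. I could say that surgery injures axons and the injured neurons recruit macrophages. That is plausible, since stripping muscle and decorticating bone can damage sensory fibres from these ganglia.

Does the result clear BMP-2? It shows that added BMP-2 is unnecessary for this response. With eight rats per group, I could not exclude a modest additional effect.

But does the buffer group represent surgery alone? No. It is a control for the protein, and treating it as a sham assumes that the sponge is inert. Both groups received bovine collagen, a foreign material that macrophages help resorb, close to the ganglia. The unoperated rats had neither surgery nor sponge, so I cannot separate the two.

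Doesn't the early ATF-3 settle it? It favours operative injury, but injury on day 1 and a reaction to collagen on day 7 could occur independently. Would the sponge have to touch the ganglion to matter? I see no reason why it would. Cells resorbing collagen release diffusible signals, and the spinal nerves run close to the implant bed. Its position therefore gives me no basis for ranking it below surgical injury.

What could I conclude? Something shared by the operated groups increases ED1-positive cells, and this design cannot say how much comes from the operation and how much from the implant. Refining the surgery or varying BMP-2 would leave the two entangled.

I would next compare identical exposure and decortication with and without the buffer-soaked sponge, keeping the unoperated baseline, the same anaesthesia and analgesia, and blinded counts on days 1 and 7. Surgery alone minus baseline estimates the surgical effect, while sponge minus surgery alone estimates the implant effect. If ATF-3 rises equally but macrophages are fewer without the sponge, the implant contributes, through either its collagen or its buffer. If counts stay equally high, the operation is sufficient.

I cannot predict the split from these results, but I am confident that this is the comparison we need.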